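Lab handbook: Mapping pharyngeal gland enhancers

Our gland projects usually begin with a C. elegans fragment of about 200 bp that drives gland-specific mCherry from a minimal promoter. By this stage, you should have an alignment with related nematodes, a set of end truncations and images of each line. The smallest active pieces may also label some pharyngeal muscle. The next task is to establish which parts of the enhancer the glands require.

Test every flank both by deleting it and by replacing it at constant length before you call it dispensable. A core that works alone can be silent between mutated flanks, so trimming can badly understate their importance.

1. Take the shortest fragment that remains gland-specific as your reference. Include sequence beyond the conserved block, because strict alignments can miss functional edges.

2. Score glands, muscle and other cells separately for each truncation, and test the core reversed. A weaker, broader or orientation-dependent core may reach the glands through activity that is controlled differently in the whole enhancer, so it cannot stand in for the reference.

3. Build six flank constructs: left, right and both deleted, and left, right and both substituted. This step matters most, since the two operations leave different spacing and junctions and can give opposite answers. Be prepared for no expression anywhere, even with the core untouched.

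4. Test each half of the core, and mutate the core in blocks. Activating and repressing elements can sit side by side, so record gains as well as losses.

5. Put informative core mutations back into the reference, because their effects may change there. Name the construct whenever you write "necessary" or "sufficient."

6. If deletion and substitution disagree, add a second replacement sequence and native truncations of intermediate length. An accidentally created repressor site is less likely if nonoverlapping substitutions each silence the reporter, and an intermediate fragment can be silent even when a shorter one works. Confirm silence in several independent lines carrying the transformation marker, alongside the reference, to guard against failed transgenes.

The evidence behind this precaution is narrow. It does not tell us how often the tests disagree or whether the native locus behaves alike, which would take genome editing to check. The risk is probably lower when the core retains both full strength and specificity.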